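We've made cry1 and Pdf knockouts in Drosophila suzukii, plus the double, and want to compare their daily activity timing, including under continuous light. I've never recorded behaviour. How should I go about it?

I would record single flies in TriKinetics Drosophila Activity Monitors, which count infrared beam crossings in 32 tubes each. Borrow monitors and incubator space from a circadian lab if possible, and practise with wild type first, because suzukii can be less active and survive less well in tubes than melanogaster.

Run the parental strain, both singles and the double together, with 32 males per genotype, aged three to five days, in three independent runs. Mix genotypes across monitors, and include a second allele or backcrossed lines if you have them. Put about 2 cm of 5% sucrose and 2% agar in one end of each 5 mm tube, seal that end, and plug the other with cotton. Hold them at about 23 °C and 60 to 70% humidity, since suzukii dries out easily. If survival is poor, try their usual food and 7 mm tubes in matching monitors. If counts are sparse, multibeam monitors or video work better.

Collect one minute bins, discard the first day, and record five days of 12 hours light and 12 hours dark, followed by ten days of continuous light. White LEDs at about 50 lux are a reasonable start. Release a second set into constant darkness to see which defects depend on light. Log light and temperature, and disable computer sleep and automatic updates.

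In melanogaster, continuous light makes wild type arrhythmic while cry mutants stay rhythmic. Under light and dark cycles, Pdf mutants have an early evening peak, and doubles can lose that peak. Treat these as predictions for suzukii, and raise the intensity if wild type stays rhythmic.

Analyse with ShinyR-DAM or Rethomics, removing dead flies and inspecting each fly's daily activity plot first. Compare morning and evening peak times, ignoring the brief startle when lights switch. In constant conditions, report percentage rhythmic, period and rhythm strength before comparing peak times, because a faster clock peaks earlier each day.

In continuous light, take peak times on day two, as the double's rhythm may soon fade. Melanogaster doubles can peak later than cry mutants in dim light but earlier in bright light. This may not hold in suzukii, so before claiming an advance or delay, check at about 30, 300 and 1,000 lux, keeping the preceding light and dark cycles identical.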